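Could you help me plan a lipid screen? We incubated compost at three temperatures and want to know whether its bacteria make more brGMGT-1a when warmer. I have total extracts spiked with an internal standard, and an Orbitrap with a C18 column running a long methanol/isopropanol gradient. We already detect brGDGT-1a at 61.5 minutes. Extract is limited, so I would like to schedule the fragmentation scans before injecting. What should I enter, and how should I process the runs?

Make sure your scans cover 61.5 to 62.5 minutes, with a generous margin on both sides. Expect brGMGT-1a just after brGDGT-1a, possibly as two maxima near 61.9 and 62.2 minutes. Bridged isoprenoid tetraethers leave C18 a few minutes before their unbridged partners, but a schedule copied from them could close before your compound arrives.

1. Inject one pilot extract with full scans throughout. Check the position of brGDGT-1a at m/z 1022.010.
2. Plot m/z 1019.994 for brGMGT-1a. Examine the minute following the brGDGT-1a apex, including its tail, and then the remaining run.
3. Use a tolerance near 3 ppm. The second carbon-13 isotope peak of brGMGT-1a is only about 9 ppm below brGDGT-1a, so wide windows mix their signals.
4. Fragment every candidate, reinjecting if one falls outside the schedule. The ring-containing brGDGT-1b has the same formula as your target, but readily loses a whole alkyl chain. The bridge suppresses this loss. Mass and position alone cannot settle the assignment.
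5. Run a characterised extract containing brGMGTs in both normal and reversed phase. Check that the distributions agree, measure your own offsets, and adjust the schedule before using the remaining samples.
6. Integrate both maxima if confirmed, adding the protonated, ammonium and sodium ions where present. Divide by the internal standard area, and account for the dry mass of compost extracted. The two peaks are presumably isomers, but do not give them normal-phase isomer names.

You can then compare brGMGT-1a across temperatures. A true ratio to brGDGT-1a would also require response factors.

The predicted times rest on marine material and a single reversed-phase method, so compost on your column may show different spacing or splitting. That is why step 5 matters. Any more highly methylated brGMGTs will need their own retention checks.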